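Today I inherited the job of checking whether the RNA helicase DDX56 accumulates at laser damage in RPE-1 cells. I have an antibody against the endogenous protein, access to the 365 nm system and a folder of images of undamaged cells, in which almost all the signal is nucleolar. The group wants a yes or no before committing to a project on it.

Ordinarily I would sensitize, irradiate and stain, but a negative from that would mean little. The nucleoli would dominate my images, and there may be too little free helicase to form a visible stripe. I should try moving it into the nucleoplasm first. Low-dose actinomycin D does that for EXOSC10 in HeLa cells, although the evidence is qualitative, and my protein and cell line need their own pilot.

I will begin without the laser, treating cells for one hour at concentrations around 40 nM. I want the lowest one that shifts signal from nucleoli to nucleoplasm. This is the choice that matters most, since I need to inhibit RNA polymerase I while sparing polymerase II. EXOSC10 recruitment suffers when polymerase II is blocked, and this helicase might behave similarly. I will use ethynyl uridine to check that nucleoplasmic transcription continues. Because the drug intercalates and stresses nucleoli, I will also look for γH2AX caused by treatment alone.

If the protein moves, I will sensitize fresh dishes overnight with 10 µM BrdU. Each gets actinomycin D an hour before irradiation, on a staggered timetable. For 40 nM, that means 2 µL of 40 µM stock in 2 mL. Any replacement medium must contain it too. One dish will go under the laser without drug for comparison.

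I will fix at 30 minutes, borrowing the EXOSC10 timing, and at an earlier point, then co-stain for the helicase and γH2AX. My readout will be the percentage of γH2AX stripes containing helicase, from 20–30 cells per preparation in three experiments, with equivalent release across the treated samples.

My report must say that intensity and timing could differ in untreated cells. If the protein never leaves the nucleoli, I will call absent stripes inconclusive. Any later repair assays will be done without the drug.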